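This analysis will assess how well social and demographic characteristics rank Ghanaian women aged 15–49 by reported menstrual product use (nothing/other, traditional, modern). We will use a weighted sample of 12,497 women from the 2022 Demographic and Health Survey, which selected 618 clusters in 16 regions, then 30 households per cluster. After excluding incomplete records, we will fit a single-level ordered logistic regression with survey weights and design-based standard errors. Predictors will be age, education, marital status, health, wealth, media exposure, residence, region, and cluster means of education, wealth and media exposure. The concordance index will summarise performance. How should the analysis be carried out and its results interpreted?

I start with the woman being interviewed. She reports what she used during her last period, which reflects what she could afford, find and accept at that time. She may have used both cloth and pads, or may not have menstruated recently, so I would state the eligibility and mixed-use coding rules. Her circumstances could have changed since that period, but education, region and household wealth usually change too slowly for this to disturb the ranking much.

She also shares shops and customs with her neighbours, so I wonder whether a single-level model is enough. With roughly 20 women per cluster, that dependence could appreciably widen uncertainty, but the design-based standard errors already account for it. Random effects aren't needed to rank women by measured characteristics.

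I am less sure that her three options form one ladder, since "other" need not be worse than "traditional". Predictors would have to act very differently at the two thresholds to spoil the ranking. I expect wealth and education to point the same way at both, and I would check this with separate cumulative logits, relaxing proportional odds where necessary.

I would proceed as planned, declaring weights, clusters and strata, calculating cluster means before exclusions, analysing eligible complete records as a subpopulation and reporting how many were lost. I would allow a curved age effect and calculate weighted concordance across pairs in different outcome categories, using a cluster bootstrap within strata for its interval and optimism, which should be small at this sample size. A value of 0.75, for example, would mean that the woman in the higher category gets the higher score in about 75% of such pairs, against 50% by chance. That measures ranking of reported use, dominated by the commonest category contrast, and does not establish calibration or causation.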